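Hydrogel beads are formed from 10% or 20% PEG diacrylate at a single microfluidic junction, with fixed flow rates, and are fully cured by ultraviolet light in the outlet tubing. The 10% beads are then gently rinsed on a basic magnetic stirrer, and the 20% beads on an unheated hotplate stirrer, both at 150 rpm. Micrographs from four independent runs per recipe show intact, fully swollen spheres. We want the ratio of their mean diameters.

When stirring breaks up droplets, each batch follows log(mean diameter) = formulation + stirrer + interaction + error. Subtracting groups made on different stirrers leaves the instrument terms in the answer, and these can shift size by about a third at matching rpm.

Here the beads are solid before they meet a stirrer, so those terms vanish. The difference D between the groups' average log diameters therefore estimates the formulation effect alone. Calculate the usual two-sample t interval with four runs per group, and exponentiate D and its limits to obtain the ratio.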